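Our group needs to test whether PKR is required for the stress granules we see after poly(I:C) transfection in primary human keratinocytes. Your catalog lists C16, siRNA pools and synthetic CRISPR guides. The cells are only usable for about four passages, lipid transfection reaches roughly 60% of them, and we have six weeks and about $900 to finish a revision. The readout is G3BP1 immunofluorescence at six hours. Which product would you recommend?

I recommend the siRNA pool against PKR (EIF2AK2), plus a nontargeting pool. It works within one passage and should leave money for a PKR antibody.

- Transfect at 10 to 20 nM, give poly(I:C) 72 hours later, and confirm knockdown by blot. Run three experiments.
- Costain PKR and G3BP1 to score depleted cells, since 60% delivery will dilute the average effect. Labeled poly(I:C) confirms comparable uptake.
- Include arsenite, which should still induce granules without PKR.
- Score small puncta separately, as RNase L can produce G3BP1 bodies independently of PKR.

If knockdown is poor by week two, electroporated Cas9 with synthetic guides is the fallback, though it costs passages. Spend spare money on an independent siRNA before C16, which inhibits other kinases and can suppress even PKR-independent granules, possibly by moving nuclear RNA-binding proteins such as HuR into the cytoplasm. Keratinocytes may differ, so if you use it, check that your dose spares arsenite granules and leaves HuR nuclear.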